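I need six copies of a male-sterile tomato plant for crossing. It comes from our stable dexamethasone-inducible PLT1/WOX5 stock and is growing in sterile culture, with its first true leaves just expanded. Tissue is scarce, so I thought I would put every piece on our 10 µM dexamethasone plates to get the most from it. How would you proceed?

Those plates would spend your leaves on masses of embryos stuck at the globular stage. Treat just a spot, which gives fewer embryos that can finish developing.

Make beads by dropping 10 µl of sterile 1.6% alginate into 1% calcium chloride. Soak them in liquid medium for over an hour, then in medium with 10 µM dexamethasone. Place one on each piece's upper surface, on agar without hormones or inducer. Transfer cotyledonary embryos to dexamethasone-free medium. Yields are uncertain, so keep the donor alive until six copies have rooted.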